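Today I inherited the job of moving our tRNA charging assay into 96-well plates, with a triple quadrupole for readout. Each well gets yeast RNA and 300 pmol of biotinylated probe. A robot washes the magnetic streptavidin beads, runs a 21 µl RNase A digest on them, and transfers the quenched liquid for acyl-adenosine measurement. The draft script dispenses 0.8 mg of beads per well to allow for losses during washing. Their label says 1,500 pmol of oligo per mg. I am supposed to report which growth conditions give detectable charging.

A quick run of this script could have me reporting no detectable charging in wells where I simply failed to recover the product. The plate and detector are new, but I am still digesting on a pellet in a tiny volume. Under those conditions, even twice the necessary beads can take away most of the signal. Poor digestion is the suspected reason, though product might also stick or become trapped.

I need about 1.25 × 300 pmol ÷ 1,500 pmol/mg, or 0.25 mg per well. The script dispenses over three times that.

The margin is only a starting guess, and I don't know how these beads behave. I'll divide one RNA pool among triplicate wells containing 0.125, 0.25 and 0.5 mg. For each, I'll divide the summed isomer areas by the internal standard area, then multiply by total supernatant volume over aliquot volume. The smallest dose near the maximum goes into the script.

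If sensitivity is still poor, I'll load more RNA, equally across the plate.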